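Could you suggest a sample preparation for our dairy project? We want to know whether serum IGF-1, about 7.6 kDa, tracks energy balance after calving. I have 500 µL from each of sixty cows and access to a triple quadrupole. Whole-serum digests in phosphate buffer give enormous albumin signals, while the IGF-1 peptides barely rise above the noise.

Signals like yours arise because albumin outweighs IGF-1 enormously and supplies much of the digest. You can precipitate it with acetonitrile, provided you dilute with water. Phosphate makes small proteins precipitate earlier, alongside albumin, and retreating to 50% solvent leaves more albumin dissolved.

Add 100 µL of pure water to 100 µL of serum, followed by 300 µL of acetonitrile to reach 60%. Mix, bath-sonicate for 10 minutes at 20 °C, and centrifuge for 10 minutes at 12,000 × g. Dry the supernatant under vacuum before digesting. Skip urea during extraction, as the solvent is already partly denaturing and urea may hinder albumin removal.

These conditions are not established for your samples, and IGF-1 could sink with its binding proteins. Screen a bovine pool from 45% to 70% in five-point increments, checking both fractions with a gel and an IGF-1 blot. Use the lowest setting that separates them, or increase the water if none does. Then compare intact IGF-1 spikes made before and after precipitation, since labelled peptides added later miss those losses.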